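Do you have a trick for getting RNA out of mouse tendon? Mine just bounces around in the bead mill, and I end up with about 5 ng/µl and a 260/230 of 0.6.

Crush it frozen before it sees any lysis buffer. Wet tendon is too springy for beads, but it shatters at liquid nitrogen temperature. Trim off muscle and bone quickly, snap freeze, and smash it in a prechilled steel pulveriser. A single Achilles is only a few milligrams and easily lost, so fold it inside chilled heavy foil, and pool both legs if your design allows.

Tip the still frozen powder into 1 ml of TRIzol, then mill with steel beads of 3 to 5 mm in tubes rated for them, for two or three 45 second bursts at about 30 Hz, cooling in between. Without a pulveriser, mince the tendon very finely in a little TRIzol first, or cut 10 to 20 µm cryosections straight into it.

Leave it for five minutes, spin out the collagen at 12,000 g for 10 minutes at 4°C, and extract the supernatant with 200 µl of chloroform. Take the aqueous phase conservatively, add an equal volume of 70% ethanol, and load a low elution volume column such as RNeasy Micro. Do the on-column DNase step, add an extra ethanol-based wash, spin dry, and elute in 14 µl. If you precipitate instead, add 10 to 20 µg of glycogen and wash twice with 75% ethanol.

Don't read too much into the 0.6. At 5 ng/µl, a trace of guanidine wrecks the ratio, and NanoDrop concentrations are unreliable too. Measure with Qubit RNA HS and check integrity on a Bioanalyzer Pico chip or High Sensitivity TapeStation. Tendon has few cells, so tens to a few hundred nanograms is a reasonable yield.

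Your existing preps may even be usable. Run a housekeeping qPCR on neat and fivefold diluted cDNA, where a shift of about 2.3 cycles argues against PCR inhibition. For sequencing, a low input library kit will cope with 10 ng of intact RNA.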